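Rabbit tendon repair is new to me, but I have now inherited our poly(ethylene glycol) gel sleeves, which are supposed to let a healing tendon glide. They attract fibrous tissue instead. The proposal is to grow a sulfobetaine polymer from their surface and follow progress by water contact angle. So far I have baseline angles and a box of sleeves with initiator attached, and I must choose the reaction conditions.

Ordinarily one would polymerize until a drop spreads flat, but that rewards micrometre growth, which can roughen a gel and make scarring much worse than leaving it uncoated. I will instead dissolve sacrificial initiator at a tenth of the monomer concentration, holding chains near ten units. Surface sulfur will tell me they are attached, even if the angle hardly moves. Sleeves pass only if profilometry finds them no rougher than untreated ones. I am extrapolating from phosphorylcholine coatings in mice, so I must compare capsules on coated and bare sleeves in rabbits.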